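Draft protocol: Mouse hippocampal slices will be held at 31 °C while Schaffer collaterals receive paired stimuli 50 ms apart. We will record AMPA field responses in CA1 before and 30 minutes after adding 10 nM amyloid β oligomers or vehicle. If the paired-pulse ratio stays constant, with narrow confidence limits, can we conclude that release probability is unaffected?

Comments: Release is being read through a detector that is itself exposed to the treatment. When source and detector both change, their effects can cancel, however precise the measurement.

Your detector is the AMPA receptor. If the first pulse normally desensitizes receptors, oligomers that desensitize them beforehand would lift the ratio, hiding the fall caused by greater release. This explanation is unreplicated, and labs disagree on whether desensitization normally lowers the ratio, so test it locally.

A constant ratio would not exclude altered release, which can rise at low doses and fall at higher ones. Please add these steps.

1. Image FM1-43 unloading or pHluorin as the main check, and favour imaging if the methods disagree.
2. For support, block desensitization with 100 µM cyclothiazide in both groups, matching solvent and timing. Allow at least 10 minutes before baseline.
3. Record pairs at several intervals, including 25 and 50 ms, before and after treatment. A lower ratio with a larger first response supports increased release.
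4. Run time-matched slices without cyclothiazide to separate its effect from drift.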